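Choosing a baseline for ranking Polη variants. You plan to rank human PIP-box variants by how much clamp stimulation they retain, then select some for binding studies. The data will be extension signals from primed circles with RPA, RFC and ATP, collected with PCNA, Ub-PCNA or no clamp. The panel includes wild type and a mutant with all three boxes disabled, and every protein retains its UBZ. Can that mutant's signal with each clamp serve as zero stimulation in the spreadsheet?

No, because both clamps push that mutant below its no-clamp level. Its UBZ needs at least one PIP box for net stimulation. Using its inhibited signal as zero can make an unstimulated variant look stimulated.

Confirm that wild type is stimulated and that no-clamp signals are strong enough to show a fall. For each protein, calculate (signal with clamp / its own signal without clamp) − 1, and keep negative values. If the triple mutant's basal activity matches a reference preparation, retain it, report its negative scores as expected inhibition, and rank the panel on this scale.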